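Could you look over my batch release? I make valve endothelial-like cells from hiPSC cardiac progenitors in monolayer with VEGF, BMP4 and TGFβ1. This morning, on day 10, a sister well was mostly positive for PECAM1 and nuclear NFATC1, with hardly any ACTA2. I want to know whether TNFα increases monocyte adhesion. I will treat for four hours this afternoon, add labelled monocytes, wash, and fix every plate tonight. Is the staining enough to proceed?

Yes. A clean stain falls short when these cells must remain endothelial for days afterwards, as controls in a mesenchymal transition assay must. Cells specified with BMP4 and TGFβ1 can turn mesenchymal unprompted by day 16, although labs see mixed results and anyone culturing that long should check their own. Your plates will be fixed tonight, so this morning's stain describes the cells you are testing.

Release the batch. Run TNFα and vehicle wells side by side, add equal numbers of monocytes, wash identically, and compare bound monocytes per area of intact monolayer.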